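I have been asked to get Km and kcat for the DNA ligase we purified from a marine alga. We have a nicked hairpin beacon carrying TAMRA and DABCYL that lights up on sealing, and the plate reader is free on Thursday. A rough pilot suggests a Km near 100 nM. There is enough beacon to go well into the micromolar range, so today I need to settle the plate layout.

My instinct is to reach ten times Km, but concentrated beacon can respond late, understating rates and dragging both fitted constants down. I'll put eight concentrations between 10 and 225 nM, accepting an extrapolated kcat. The ceiling may be near 300 nM, though evidence is thin, so I'll inspect extra wells at 300, 600 and 1,200 nM and fit only below any lag or downturn. Before fitting substrate inhibition, I'll run quencher-free labelled substrate on a urea gel and see whether the amount ligated per minute also falls.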